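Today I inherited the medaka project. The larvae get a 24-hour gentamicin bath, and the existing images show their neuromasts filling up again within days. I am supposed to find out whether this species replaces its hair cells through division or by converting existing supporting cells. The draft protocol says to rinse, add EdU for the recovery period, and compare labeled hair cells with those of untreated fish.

A quick run could have me claiming direct conversion for cells that actually came from division. Repair probably begins during that long bath, and precursors already past S phase at the rinse would give unlabeled hair cells, leaving treated fish looking like controls.

I'll put EdU into the gentamicin bath from the start, give controls EdU for the same day, and let everyone recover in plain medium. The support for this is slim and comes from zebrafish, so I'll also try labeling after the rinse and across both periods before interpreting any unlabeled cells.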